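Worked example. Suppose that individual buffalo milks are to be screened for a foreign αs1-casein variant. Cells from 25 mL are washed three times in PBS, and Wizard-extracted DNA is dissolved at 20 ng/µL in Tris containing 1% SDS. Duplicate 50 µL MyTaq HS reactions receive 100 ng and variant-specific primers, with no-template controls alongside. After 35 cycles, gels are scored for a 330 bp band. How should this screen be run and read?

A variant-specific PCR reports absence by giving no band, so it is only readable if the polymerase works in every tube. Washing and extraction remove most milk inhibitors, such as fat, calcium and protein, but here the DNA is then dissolved in SDS, a detergent that denatures Taq.

The amount carried over settles the matter. Delivering 100 ng at 20 ng/µL takes 5 µL, which in a 50 µL reaction gives 0.1% SDS. Taq is strongly inhibited at roughly 0.01%, about a tenth of that, and an inhibitor-tolerant mix cannot be relied on to bridge the gap. As written, the reactions should fail in carriers and non-carriers alike. Duplicates would agree and the no-template controls would be blank, making a failed screen look like a herd free of the variant.

Dissolve the DNA in 10 mM Tris or low-EDTA TE without SDS. Clean existing extracts on a silica column, or precipitate them with sodium chloride and ethanol and wash the pellets. Add primers for a conserved buffalo sequence of a different size to every reaction, and run known carrier and non-carrier samples through the same extraction, alongside the blanks.

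With those controls behaving, a 330 bp band in both duplicates indicates that the animal carries the variant. The internal control band alone means that the variant was not detected. A lane with neither band is a failed reaction and must be repeated.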